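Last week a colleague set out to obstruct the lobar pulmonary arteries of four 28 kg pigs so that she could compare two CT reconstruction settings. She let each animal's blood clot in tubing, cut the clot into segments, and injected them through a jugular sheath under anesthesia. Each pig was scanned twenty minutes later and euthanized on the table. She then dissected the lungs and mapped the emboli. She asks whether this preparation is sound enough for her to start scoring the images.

The preparation is sound. Autologous clot disappoints when an obstruction must last for weeks, because pigs dissolve it. Lasting proximal obstruction calls for long silk alone: 15–30 size 0 strands of 15 cm per session, flushed in singly with saline over three weekly sessions (left, right, left), sparing the right cranial lobe. Her pigs, however, were scanned after twenty minutes and dissected straight afterward, which left too little time for lobar clots to disappear. Fresh clot is also what the scans should detect. She can score the images against her dissection maps as planned.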